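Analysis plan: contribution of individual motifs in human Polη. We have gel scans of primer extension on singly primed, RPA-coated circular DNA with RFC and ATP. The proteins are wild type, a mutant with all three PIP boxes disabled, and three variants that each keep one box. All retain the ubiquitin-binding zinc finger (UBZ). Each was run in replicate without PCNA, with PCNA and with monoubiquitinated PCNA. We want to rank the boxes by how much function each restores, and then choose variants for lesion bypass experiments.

The ranking depends on the right baseline. The triple mutant should extend less with either clamp than without one, apparently because loading obstructs the primer end. Its UBZ cannot stimulate without a PIP box. Assuming a neutral baseline would understate each box's contribution and could disqualify a sound control.

1. For each protein, calculate R as the fraction of primers extended beyond a fixed length with clamp, divided by that fraction without PCNA.
2. Require normal basal activity against reference preparations, and R above one for wild type.
3. Accept the triple mutant when both ratios are below one. Investigate loading and saturation if they equal one, and identity or contamination if they exceed it.
4. Rank variants by their R divided by the triple mutant's R with the same clamp. Also report R itself, since relief of inhibition need not mean stimulation.

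With unmodified PCNA, expect marginal stimulation through PIP1 or PIP3, and inhibition with PIP2 alone. These expectations rest on limited qualitative evidence, so our replicates will determine whether close ranks are distinguishable.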